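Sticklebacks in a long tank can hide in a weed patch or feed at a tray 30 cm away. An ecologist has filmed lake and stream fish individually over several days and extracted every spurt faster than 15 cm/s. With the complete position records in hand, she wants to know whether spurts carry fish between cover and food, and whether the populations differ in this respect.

Assign zones using the track from onset − w to offset + w, starting with w = 1 s. The reason follows from how a spurt is recorded.

A fish departs at time a, exceeds the threshold at b, drops below it at c and arrives at d. The journey occupies [a, d], but the detector returns only [b, c]. That fragment covers its mean speed multiplied by (c − b), so 0.3 s at 20 cm/s spans 6 cm and cannot touch goals 30 cm apart.

The interval [b − w, c + w] recovers both ends when w ≥ max(b − a, d − c). One second is only a guess for fish, so check video and when speed returns to baseline, then halve and double w.

Widening can only add zones, so compare equally long spurt-free windows matched for fish, session period and starting zone.

Finally, label both intervals as weed, tray, both or neither, and compare the populations' predicted probabilities using multilevel multinomial models. The narrow interval locates fast swimming, while the wide one describes the route.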